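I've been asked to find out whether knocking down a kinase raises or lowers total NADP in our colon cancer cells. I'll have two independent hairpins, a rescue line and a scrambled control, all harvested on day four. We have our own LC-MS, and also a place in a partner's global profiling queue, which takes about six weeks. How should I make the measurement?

Off-target effects are the obvious worry, but two hairpins and a rescue cover those.

What concerns me is the time that delicate molecules spend unprotected. Whatever is still reacting gets used up before it can be recorded. Thawed brain in a warm Golgi-Cox stain digests itself, probably before the stain gets in, and looks poor in neurons.

My cofactors probably face a similar race in a generic extract, and the knockdown could change how fast they lose it. Global profiling can invert an NADP result despite matched replicates, and I can't predict when. Even the rescue might just restore the extract's chemistry.

I'll use our instrument for a targeted assay on five fresh wells per line. Cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid goes on as soon as the medium is off. Acid stops enzymes but gradually destroys NADPH, so I'll neutralise at three minutes and inject that day. I'll check each form's recovery in every line, sum the amounts per unit protein, and compare with precursors and pentose phosphate intermediates before naming a direction.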